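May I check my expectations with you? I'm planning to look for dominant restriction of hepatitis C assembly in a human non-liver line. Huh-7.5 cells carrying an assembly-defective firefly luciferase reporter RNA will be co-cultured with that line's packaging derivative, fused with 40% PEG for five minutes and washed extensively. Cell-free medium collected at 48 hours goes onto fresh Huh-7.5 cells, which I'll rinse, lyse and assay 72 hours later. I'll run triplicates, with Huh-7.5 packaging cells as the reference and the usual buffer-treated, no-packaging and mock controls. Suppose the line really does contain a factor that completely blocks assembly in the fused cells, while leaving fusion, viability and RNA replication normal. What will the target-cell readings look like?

I'm asking what could put light into the target wells if the fused cells make no particles. PEG damages membranes as well as fusing them, so some donor cells will spill luciferase into the medium. But firefly luciferase is not secreted and loses activity in warm medium, and the targets are incubated for 72 hours and rinsed before lysis. Enough enzyme would have to survive all that to rival newly made reporter, which seems very unlikely.

Next I consider the transferred medium. Free RNA will be degraded, although vesicles could deliver a little intact replicon. That route should be very inefficient compared with infection, and the PEG-treated no-packaging control would reveal it. Residual PEG should be negligible after extensive washing.

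Then I wonder whether fusion creates any productive cells that escape the factor. Reporter cells fused to each other still lack packaging proteins, while packaging cells fused to each other lack reporter RNA. Only mixed fusions have both, and those also contain the factor, which by assumption blocks assembly completely.

I therefore expect target-cell readings at or near background, similar to the buffer-treated and no-packaging controls and close to mock. The PEG-fused Huh-7.5 packaging reference should read clearly higher, while its buffer-treated counterpart stays low. Normal replication will keep the donor cultures bright, but that signal will not carry over appreciably. With fusion and packaging-protein expression confirmed, this is the pattern I would expect from dominant restriction.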